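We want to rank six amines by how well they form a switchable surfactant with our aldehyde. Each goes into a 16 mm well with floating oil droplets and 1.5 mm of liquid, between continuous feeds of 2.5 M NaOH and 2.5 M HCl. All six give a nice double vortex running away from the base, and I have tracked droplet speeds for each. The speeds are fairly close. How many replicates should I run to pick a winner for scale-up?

Replicates will not help until you know that vortex speed reports on the surfactant. Such strong feeds can circulate the liquid themselves. Their densities differ by about 60 kg/m³, and the buoyancy estimate Δρgh³/(48μL), using depth h, width L and viscosity μ, allows a few millimetres per second before dilution. You could be ranking small differences in fill height.

Fix the depth and feed rate carefully. Run the aldehyde with no amine, then each amine with no aldehyde, always with both feeds on. Obtain two-minute particle image velocimetry averages. Separately, record how droplets collect near the base and scatter near the acid, for example as the fraction in clusters at each end.

If the double vortex survives both omissions but clustering needs the complete mixture, rank on reversible clustering and base your replicate count on its variability. Use speed only where it clearly differs from the matching controls.

Before scaling up, test whether the background flow is buoyant, which these controls cannot prove. Matching feed and bath densities with a nearly surface-inactive additive should weaken it if so.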